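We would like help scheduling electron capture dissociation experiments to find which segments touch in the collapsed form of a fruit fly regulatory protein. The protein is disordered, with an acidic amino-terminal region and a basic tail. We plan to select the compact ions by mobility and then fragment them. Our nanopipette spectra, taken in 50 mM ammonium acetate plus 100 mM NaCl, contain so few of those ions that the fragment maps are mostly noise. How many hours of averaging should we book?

Change the solution before booking longer runs, because it is probably depleting your precursor. Salt screens the attraction between the acidic region and the tail, giving extended, higher-charge ions despite any sodium adducts. Your ionic strength, I = ½Σcᵢzᵢ², is 150 mM, including the ammonium acetate. Remove the NaCl and drop to about 20 mM ammonium acetate. This guidance rests on limited evidence, so confirm the gain across all charge states at unchanged, gentle settings. Then isolate an intense, low-charge ion with compact mobility, and estimate averaging time from its fragment signal.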